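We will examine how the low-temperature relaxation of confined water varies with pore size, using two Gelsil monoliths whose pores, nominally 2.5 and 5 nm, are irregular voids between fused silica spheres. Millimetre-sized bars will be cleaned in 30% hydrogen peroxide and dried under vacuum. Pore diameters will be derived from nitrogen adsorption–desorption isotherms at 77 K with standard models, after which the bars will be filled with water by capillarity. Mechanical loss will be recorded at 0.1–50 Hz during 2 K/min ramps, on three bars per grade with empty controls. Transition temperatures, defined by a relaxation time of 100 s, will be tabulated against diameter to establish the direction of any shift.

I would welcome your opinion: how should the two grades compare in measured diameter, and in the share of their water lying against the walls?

Let's start with what nitrogen sees. Standard models treat pores as cylinders, whereas we have cavities joined by necks. Desorption can report the necks, or a cavitation threshold, and classical Kelvin-based analysis tends to underestimate pores this small. We might therefore be off by roughly 20–30%, or up to about a nanometre.

Could that reverse our comparison? We would need to erase a twofold difference, and since both grades have similar chemistry and structure, their errors should mostly run the same way. We can use the adsorption branch with one silica model for both, which avoids the spurious desorption peak near 4 nm. Closed pores matter little, because neither nitrogen nor the filling water enters them.

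Now let's draw a wall layer of thickness t inside a cylinder of diameter d. Its share of the water is 1 − (1 − 2t/d)². For one molecular layer, about 0.3 nm, we get roughly 42% at 2.5 nm and 23% at 5 nm. For two layers, we get about 73% and 42%. Irregular walls change those percentages, but the finer material still has more surface per unit pore volume.

So we should expect the nominal 2.5 nm grade to measure clearly smaller, at around half the diameter of the other, and to hold nearly twice the share of its water against the walls. The absolute diameters will depend on the model, but their order should be secure enough to establish the direction of a shift in transition temperature.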